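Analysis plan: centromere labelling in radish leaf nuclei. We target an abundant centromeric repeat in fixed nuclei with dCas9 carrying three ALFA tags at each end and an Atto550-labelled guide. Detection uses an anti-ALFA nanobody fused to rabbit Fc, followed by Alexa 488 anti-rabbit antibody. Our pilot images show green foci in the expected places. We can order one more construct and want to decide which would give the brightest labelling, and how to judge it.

Green signal arises when antibodies assemble on the tags of DNA-bound dCas9. From three to twelve tags, brightness rises almost proportionally, so keeping our short arrays to protect the protein would forfeit about half the attainable signal.

We will therefore order six tags at each terminus, with five-residue glycine-serine linkers and a final histidine tag. The gain should come from copy number, since short linkers add nothing measurable. We will avoid twelve per terminus, which labels more weakly with more background.

Both proteins will be applied at equal concentration and imaged with identical settings, alongside no-guide controls. After confirming that green and red foci coincide, we will calculate the following for 25 to 50 nuclei per construct:

Relative signal = (green foci − green background) / (red foci − red background).

Background will be measured inside the nucleus, away from foci. We will also inspect absolute brightness and background, because a ratio can conceal poor binding. The expected doubling rests on limited evidence from one plant repeat, so these measurements will check it in radish.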